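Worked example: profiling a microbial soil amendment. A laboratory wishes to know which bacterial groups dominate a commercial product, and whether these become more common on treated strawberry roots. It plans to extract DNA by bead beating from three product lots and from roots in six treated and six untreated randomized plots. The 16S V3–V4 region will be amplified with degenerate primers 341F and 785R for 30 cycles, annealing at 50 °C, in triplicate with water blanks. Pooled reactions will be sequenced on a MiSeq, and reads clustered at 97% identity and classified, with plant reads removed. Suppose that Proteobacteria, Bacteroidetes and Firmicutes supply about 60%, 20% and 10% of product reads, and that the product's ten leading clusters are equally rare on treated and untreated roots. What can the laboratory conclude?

The laboratory can conclude that Proteobacteria dominate the product's bacterial profile, followed by Bacteroidetes and Firmicutes, and that treatment did not detectably raise the relative abundance of its ten leading clusters on roots at the time of sampling.

Primer bias is worth a moment's thought, since no primer pair amplifies all bacteria equally. To change the broad picture, though, these primers would have to miss a major constituent or favour one phylum severalfold. The degenerate 341F and 785R pair covers most bacteria, including all three of these phyla, and annealing at 50 °C tolerates some mismatches. The percentages are approximate shares of reads, as in any amplicon survey, but a lead of 60% over 20% leaves considerable room for modest bias.

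The root comparison is firmer still. The ten clusters evidently amplify, because they were found in the product, and any bias applies equally to treated and untreated roots. A substantial enrichment would therefore have appeared as a difference between the two sets of plots, and none did.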